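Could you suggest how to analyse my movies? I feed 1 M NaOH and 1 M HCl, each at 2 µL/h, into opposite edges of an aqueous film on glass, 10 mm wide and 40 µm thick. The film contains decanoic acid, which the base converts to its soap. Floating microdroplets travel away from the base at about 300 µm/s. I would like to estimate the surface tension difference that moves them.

Molar feeds can stir a millimetre-deep layer without any surfactant, possibly through buoyancy, but your film is only 40 µm thick. Buoyant speed scales with depth cubed, which puts it below 0.1 µm/s here, and pumping adds only a few µm/s. Neither approaches your droplet speed, so go ahead with the usual Marangoni analysis. Track the droplets and use Δγ ≈ 4μLu/h, with viscosity μ, width L, speed u and thickness h. Taking the viscosity of water, you get roughly 0.3 mN/m across the film.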